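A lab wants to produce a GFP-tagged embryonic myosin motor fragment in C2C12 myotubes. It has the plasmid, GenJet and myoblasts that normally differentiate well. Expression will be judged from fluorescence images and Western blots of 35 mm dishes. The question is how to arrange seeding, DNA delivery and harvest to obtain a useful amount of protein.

The signal comes from cells that both take up plasmid and form myotubes, so the procedure must permit both events.

Mature myotubes transfect poorly, which puts delivery before fusion. The recommended suspension transfection impairs fusion, even with extra cells, which means the myoblasts should stay attached. Fusion requires close neighbors, so seed 300,000 cells and wait roughly 36 hours for 95% confluence.

Complexes should form while concentrated, so hold 2 µg DNA with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes. That volume barely covers a dish, so replace the growth medium with another 200 µL of serum-free DMEM before adding them. Incubate for 20 minutes at 37°C, then supply 2 mL growth medium.

The monolayer is already dense enough to differentiate that day. After 3.5 hours, a workable interval that is not proven optimal, rinse and switch to differentiation medium containing 2% horse serum and 1 µM insulin. Feed daily. Expression plateaus around days 7–8 while the risk of detachment grows, so harvest on day 7.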